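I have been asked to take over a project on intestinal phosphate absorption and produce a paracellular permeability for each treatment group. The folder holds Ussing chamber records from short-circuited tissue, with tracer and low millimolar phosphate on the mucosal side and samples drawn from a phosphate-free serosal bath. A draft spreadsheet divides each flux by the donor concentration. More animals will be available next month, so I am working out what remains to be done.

What would make that spreadsheet right? Nearly all the tracer would have to pass between cells. I could argue that NaPi-IIb, with a Km around 50 µM, is long since saturated. But that only means it is running at full speed, and I have no idea whether diffusion is faster. Short-circuiting doesn't stop a carrier, and a carrier gives straight time courses too. For now I'll relabel the column "apparent total permeability."

My priority next month is the missing direction. I'll mount matched pieces from each animal at zero voltage. One repeats the old arrangement, giving Jab. The other gets the same phosphate concentration C and tracer serosally, with none mucosally, giving Jba. Diffusion should make these equal. If Jab is larger, I'll take Jab − Jba as active flux and Jba/C as P. Should half the absorption prove active, the spreadsheet is off twofold, and a treatment effect could belong entirely to the carrier.

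Next I want conditions that favor each route. I'll begin with 0.1 mM for active and 70 mM for passive transport, in pH 6 Ringer to limit calcium phosphate precipitation. My difference at saturation approximates Vmax, so the routes break even near Vmax/P. I need about nine times that to push the active share down to a tenth. There I want a narrow confidence interval on Jab/Jba around one.

I also want an electrical check. I'll perfuse low-NaCl and then high-phosphate solution on one side, repeat on the other, and subtract liquid junction potentials. Goldman–Hodgkin–Katz gives me ratios, and resistance makes them absolute. Mouse ileum outpacing jejunum at 0.1 mM will show that I can detect active transport.

I must keep my claims modest. The directional evidence is thin and confined to mouse jejunum, so I can't borrow an active fraction. I can't name NaPi-IIb without an inhibitor or knockout. Crushed edges or secretion would raise Jba. And 70 mM, being unphysiological and liable to create osmotic and electrical gradients, won't tell me what happens after a meal.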